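Peptide trimming is meant to find the shortest piece that still stimulates a T cell. Yet cutting to within two residues of the binding core can weaken the response, although the core is untouched. The discarded flank possibly stabilises binding to the molecule that displays the peptide.

Minimal gene reporters can mislead too. A mutant of the gene activator EWS/FLI may look almost silent on a lone DNA repeat but work on the surrounding promoter, perhaps aided by factors bound nearby. Both tests keep the recognised site, remove its context, and underestimate activity.

**Exercise.**

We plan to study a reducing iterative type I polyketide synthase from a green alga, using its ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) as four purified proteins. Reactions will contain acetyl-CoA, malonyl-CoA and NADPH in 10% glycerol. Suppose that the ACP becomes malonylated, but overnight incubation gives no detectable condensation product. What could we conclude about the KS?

**Solution.** The ACP resembles the peptide core or the repeat, and the remaining synthase is its missing context. Loading says nothing about productive contact with the KS. With a bird synthase, this pattern occurs despite an active KS, probably because the carrier works poorly once detached. That is only a possibility for the alga, but it means that we could not declare its KS inactive.

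A useful check here borrows a carrier adapted to working alone. From the first assay, run *E. coli* holo-ACP beside the algal ACP, each at 100 µM holo protein with 5 µM KS. Verify both carriers' loading and KS priming. Cerulenin-sensitive product with only the bacterial carrier would establish a competent KS and implicate the excised ACP. If neither works, the question stays open, so suspect the KS fragment as well and try the intact enzyme.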